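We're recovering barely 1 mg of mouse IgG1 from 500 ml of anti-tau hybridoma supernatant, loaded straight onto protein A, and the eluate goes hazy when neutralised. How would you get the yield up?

Switch to protein G, because mouse IgG1 binds protein A weakly in straight supernatant and most of yours is probably in the flow-through. Filter, adjust to pH 7, and load a 1 ml column at 1 ml/min. Use IgG-depleted serum or serum-free medium, since bovine IgG will co-purify.

To stay with protein A, mix the supernatant 1:1 with 1.5 M glycine, 3 M NaCl, pH 8.9, and wash with the same buffer. You can then elute with citrate at pH 5 to 6, making this the better choice for an acid-sensitive antibody.

The haze is probably antibody aggregating after acid exposure or near its isoelectric point. From protein G, elute with 0.1 M glycine, 150 mM NaCl, pH 2.7, directly into 1 M Tris, pH 8, checking beforehand what volume gives pH 7. Mix immediately, spin, and exchange into PBS.

Before the next run, compare supernatant, flow-through and spun eluate by mouse IgG ELISA, and run any pellet on a gel. Ordinary flasks usually give 10 to 50 µg/ml, or 5 to 25 mg per batch. If yours starts near 2 µg/ml, thaw an early vial or reclone, as non-producers may have taken over. Any flow-through you've kept is worth reloading.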